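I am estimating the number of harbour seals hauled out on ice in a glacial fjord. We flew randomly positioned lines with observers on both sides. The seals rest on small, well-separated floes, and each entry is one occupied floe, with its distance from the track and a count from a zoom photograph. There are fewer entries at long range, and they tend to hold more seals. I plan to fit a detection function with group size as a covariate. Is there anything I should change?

Your plan suits these data. The pattern you describe would be suspect if observers drew their own boundaries around loose gatherings, because separating close ones and pooling remote ones can imitate missed animals. Here a floe defines the group, whatever its range, and the photograph supplies the count. Lone seals far away are most likely just being overlooked, which is what your model corrects.

Drop the thin tail of distances beyond a cutoff w, and allow for any blind area under the aircraft. Fit half-normal and hazard-rate curves with log group size, adding glare or observer if useful. Choose by AIC and check the fit close to the track.

Then divide each floe's count by its fitted detection probability, add these up, and divide by the area searched, which is 2wL for line length L with no blind area. Scale to the surveyed region and bootstrap lines, refitting each time, for an interval. The estimate covers hauled-out seals only and assumes that groups on the track were all seen.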